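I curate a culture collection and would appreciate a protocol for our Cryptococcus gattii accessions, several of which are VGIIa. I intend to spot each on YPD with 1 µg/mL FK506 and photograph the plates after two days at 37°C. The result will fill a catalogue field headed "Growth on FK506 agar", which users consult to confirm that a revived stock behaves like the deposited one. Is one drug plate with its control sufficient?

That is sufficient. Extra work becomes necessary when someone reads growth on FK506 as evidence that an isolate can do without calcineurin. A tolerant VGIIa strain is known to suffer more from deletion of the enzyme than from this drug on agar at 37°C, so a claim about dependence would need deletion mutants on agar and in liquid.

Your field records the response to the drug itself, and your plate measures that directly. No result from a mutant could alter the entry.

Adjust fresh cultures to the same density and spot fivefold dilutions on the FK506 plate and on a matching vehicle plate. Include a sensitive strain, such as WM276, to show that each batch of drug plates is active. Photograph them after 48 hours at 37°C, and score growth as normal, reduced or absent relative to the vehicle plate.

List the medium, dose, temperature and time beside the score so that users can repeat the test. Then fill in the catalogue straight from those plates.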